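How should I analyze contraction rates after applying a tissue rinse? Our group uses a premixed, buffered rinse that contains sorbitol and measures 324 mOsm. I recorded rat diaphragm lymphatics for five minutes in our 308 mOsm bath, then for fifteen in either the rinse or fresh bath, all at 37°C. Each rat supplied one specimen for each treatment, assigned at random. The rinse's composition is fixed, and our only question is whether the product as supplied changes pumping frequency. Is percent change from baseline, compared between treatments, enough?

Yes, that comparison answers your question.

Sorbitol becomes a confounder when someone uses it to vary osmolarity and then attributes the response to osmolarity alone. It slows rat diaphragm lymphatics even when osmolarity is held steady, so such an experiment changes two influences together. You are asking about the product as supplied. Anything its sorbitol does belongs to the effect you want to measure, and your baseline and control use the ordinary bath. Replacing the ingredient would mean testing a different product.

You can go ahead with the standard paired analysis.

1. Define a contraction by one rule and apply it to every recording, ideally with the treatment labels hidden. Base exclusions on baseline quality or technical faults. A vessel that stops beating in the rinse contributes a frequency of zero.
2. Calculate each specimen's mean frequency over its five baseline minutes, then count contractions in each minute after the exchange.
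3. Convert those counts to percent change, using 100 × (frequency − baseline frequency) / baseline frequency. Keep the raw rates available too.
4. Plot both treatments over time. The fresh-bath specimens show how much change comes from handling and time in the chamber, and the curves will reveal any brief response that an average would hide.
5. Use a summary interval chosen before inspecting the treatment curves, such as the whole fifteen minutes. For each rat, subtract the fresh-bath specimen's mean percent change from the rinse specimen's.
6. Report the average of those differences with a 95% confidence interval. A paired t test is suitable if the differences are reasonably close to normal. Your sample size is the number of rats.

State the conclusion as the effect of fifteen minutes in this rinse, relative to your normal bath, on contraction frequency ex vivo. The recordings you already have are the right ones for that claim.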